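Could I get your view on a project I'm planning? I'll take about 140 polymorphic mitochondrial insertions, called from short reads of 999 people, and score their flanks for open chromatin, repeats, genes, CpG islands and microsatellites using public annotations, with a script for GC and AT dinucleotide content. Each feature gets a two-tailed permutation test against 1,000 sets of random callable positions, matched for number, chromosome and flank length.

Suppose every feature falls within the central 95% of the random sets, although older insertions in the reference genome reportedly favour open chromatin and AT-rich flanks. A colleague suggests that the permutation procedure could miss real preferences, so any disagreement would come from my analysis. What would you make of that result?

Let's ask what each step does besides its intended job. Short-read calling also selects for mappable sequence, which could make insertions seem to avoid repeats. But we draw our random positions from callable sequence too, so that bias largely cancels. Matching chromosome and flank length removes other background differences without matching away the features being tested.

Next, could the permutation test hide a preference? A thousand sets locate the 95% limits well enough, so sensitivity depends mainly on our 140 sites. We have roughly 80% power for a shift of a quarter of the between-site standard deviation. For a feature covering 40% of positions, we expect 56 hits, give or take about 11, so a strong preference would show. For one covering 2%, we expect about three, and could easily miss a doubling. That limits individual comparisons, but it isn't a general failure of the procedure.

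Finally, scoring averages things. Wide flanks can dilute a signal right at the junction, and somatic chromatin annotations only approximate the germline where insertion happened. These limit our conclusion to the scale and annotations tested, and published comparisons using similar annotations share that limitation.

We would take the result as real evidence that these recent insertions have no strong preference for the measured features within callable sequence. The disagreement needn't come from our analysis, since older insertions have undergone longer selection and were found differently. We should report enrichment estimates with intervals, leaving weak or rare-feature preferences open, and run the reference insertions through the same pipeline before claiming an age difference.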